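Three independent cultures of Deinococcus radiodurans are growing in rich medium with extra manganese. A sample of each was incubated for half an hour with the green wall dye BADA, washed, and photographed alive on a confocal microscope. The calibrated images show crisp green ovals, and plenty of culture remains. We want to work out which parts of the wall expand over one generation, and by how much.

Begin with how the image forms. Green signal is proportional to the amount of wall multiplied by the dye incorporated per unit of wall. A growing, double-layered septum should therefore be bright, provided it takes up dye. In live D. radiodurans, however, this pulse labels the periphery and leaves septa essentially dark, for unknown reasons. Brightness cannot rank growth, and one oval may hold two sisters.

Now let a cell start with green wall of length G₀ and dark septum of length S₀. A generation later, that septum is exposed, and both regions lie around the outside of its daughter pair. If the dye stays in place, their new lengths give:

Peripheral expansion = G₁ − G₀

Septum-derived expansion = S₁ − S₀

Measuring S requires a membrane stain, which leads to these steps.

1. Give exponential cells 30 µM BADA for 15 minutes at 30 °C, add 15 µM Nile Red for 15 more, and wash.
2. Image an aliquot at once. Confirm in separate channels that septa are red only, since evidence for the pattern is limited and faint labeling is possible.
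3. Incubate the remainder for one measured doubling, roughly 130 minutes, checking that it doubles normally. Image a fresh aliquot, because repeated two-laser exposure can arrest growth.
4. At each time, select 40–50 newly separated, symmetric pairs across the cultures, without new septal ingrowth. Starting cells need fully green outer walls.
5. Fit ellipses to the membrane outlines. With x = a cos t and y = b sin t, arc length is ∫√(a²sin²t + b²cos²t) dt between the arc's endpoints.
6. Measure one cell initially and the outside of a daughter pair afterward, excluding its new septum. Red-only arcs give S. Subtracting all unlabeled arcs from the perimeter gives G.
7. Compare each length between times with a Mann–Whitney test. An increase in G, S, or both indicates peripheral growth, septum-derived growth, or both.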